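This guidance is for obtaining gene coordinates and proteins from budding yeast mitochondrial genomes with MFANNOT. The natural setting for Saccharomyces and its relatives is NCBI translation table 3, the yeast mitochondrial code. Under that table, however, MFANNOT can call AUA as a start codon and misplace many 5′ gene ends. Look for shifts of any size in either direction.

MFANNOT probably accepts these starts because table 3 reads AUA as methionine, whereas table 4, the mold mitochondrial code, reads it as isoleucine. It is possible that the calls are wrong because yeast mitochondria do not normally initiate at AUA. Some misplaced ends could instead be start or intron miscalls that arise under either table.

To check, run MFANNOT under tables 3 and 4 on your genome and on the curated Saccharomyces cerevisiae reference. Compare the unedited starts of the core genes with curated homologs, looking for AUA starts that table 4 replaces with the conserved AUG.

If you find that pattern, the first thing to try is taking start and end coordinates from the table 4 run and translating the coding sequences separately with the organism's own code. For Saccharomyces, translate with table 3, since table 4 puts leucine in place of threonine at CUN and isoleucine in place of methionine at AUA.

For an unfamiliar species, one way to choose is to infer its code with Codetta, then translate with table 3 if CUN encodes threonine and table 4 otherwise. A species can show the CUN reassignment without support for the AUA one, in which case table 3 only approximates the inferred code. Truncated genes and large extensions from misannotated introns or readthroughs can remain under table 4 and need manual correction.

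The start problem can occur in budding yeasts annotated with table 3, typically Saccharomycetales. With other fungi or other annotation programs, and with any MFANNOT version, inspect start codons anyway, and run the comparison before reannotating a large collection.

Table 3 alone is fine when it is the organism's code and its starts agree with curated homologs. Species that use table 4 need no separate translation. By default, run both tables, and where table 4 restores the conserved starts, keep its coordinates and translate with the organism's own code.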